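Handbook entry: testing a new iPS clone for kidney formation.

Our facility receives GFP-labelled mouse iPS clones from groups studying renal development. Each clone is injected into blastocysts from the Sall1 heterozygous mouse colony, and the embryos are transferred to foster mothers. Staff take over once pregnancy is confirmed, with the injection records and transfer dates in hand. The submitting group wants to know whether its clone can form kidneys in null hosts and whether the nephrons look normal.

Use the standard collection at birth for this service.

1. Confirm the donor and host species on the injection record. Rat cells in a mouse host need approximately 30–40% tail chimerism to make kidneys, and such embryos seem to be lost by about E14.5. That pairing requires harvesting at E13.5 and maturing the kidneys in culture. Our clones and hosts are both mouse, so well-colonised embryos can develop to term.

2. Check cages frequently around the due date, and collect and humanely kill the pups on the day of birth. Nulls die soon afterwards, and kidney rescue does not guarantee survival. Record dead pups as well, so that losses are visible.

3. Examine every pup for GFP. A null that received no donor contribution has not tested the clone's ability to make kidneys, and should be listed separately.

4. Count and photograph the kidneys, and inspect the ureters and bladder. Score tiny rudiments separately, because uncomplemented Sall1 nulls can have them.

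5. Determine host genotype from sorted GFP-negative cells. The clone carries intact Sall1, which can make a null look heterozygous in unsorted tissue.

6. Fix and section the kidneys, then stain for GFP, WT1 and LTL. Newborn kidneys already contain glomeruli and proximal tubules, so differentiation can be judged directly. Process non-null littermates alongside them as a reference for normal structure.

7. Assess origin one compartment at a time, because a brightly fluorescent organ can hide unlabelled cells. Sall1 loss leaves the nephron progenitor niche open, so nephron epithelium should come from the clone. Collecting ducts, stroma and vessels will still contain host cells.

8. Report the number of live null chimeras with kidneys over the total number of live null chimeras. Include both counts, since a few litters yield few nulls. State that the assay shows formation and structure, and does not establish long-term renal function.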